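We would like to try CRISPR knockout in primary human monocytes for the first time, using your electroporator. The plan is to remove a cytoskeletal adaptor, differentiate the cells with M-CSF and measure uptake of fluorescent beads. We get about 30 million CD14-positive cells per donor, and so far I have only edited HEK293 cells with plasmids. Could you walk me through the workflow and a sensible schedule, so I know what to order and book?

Electroporate Cas9 protein complexed with synthetic guides into freshly isolated monocytes, then differentiate for a week. Leave the plasmids behind, because DNA activates and kills these cells.

Order nuclear-localized Cas9, two or three chemically modified sgRNAs against an early shared exon, a non-targeting guide and a B2M guide as a positive control you can read by flow. You'll also need the primary cell kit for your instrument, M-CSF, antibodies against B2M and your adaptor, genotyping primers, beads and cytochalasin D.

On day 0, incubate about 40 pmol Cas9 with 100 pmol total guide per reaction for 15 minutes at room temperature. Wash the cells in PBS, resuspend one million in 20 µL electroporation buffer, add the complexes and pulse. Start with your model's human monocyte program, scaling to its cuvette or tip volume. Add warm medium promptly, since time in buffer costs viability, and plate in RPMI with 10% serum and 50 ng/mL M-CSF. Include unpulsed cells, and budget for losing up to half.

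Check survival on day 1 and feed on days 3 and 5. On day 7, collect DNA for amplicon sequencing, blot for the adaptor and run the assay. Start with ten beads per cell for 30 to 60 minutes, using cytochalasin D to estimate surface binding. If editing is good but protein remains, wait until day 10. If B2M loss is poor, compare pulse programs first.

Book the electroporator for day 0 and the cytometer for days 7 and 10. Use one donor as a pilot, then at least three for the experiment, allowing about six weeks overall. Count floating cells before feeding, because losing an adaptor may weaken adhesion and you could discard your best knockouts.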